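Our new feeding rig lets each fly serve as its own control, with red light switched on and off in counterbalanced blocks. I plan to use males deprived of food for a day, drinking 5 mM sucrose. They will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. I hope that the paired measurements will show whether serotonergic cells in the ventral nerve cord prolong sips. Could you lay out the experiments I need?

Pairing reduces variation between flies, but every light block still stimulates all the cells that carry the channel. In your line, these include a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) groups. Dealing with them matters more to your claim than any gain in precision.

1. Dissect several males of the genotype going into the rig, keeping both brain and cord. Image the mVenus tag itself, since you need the distribution of the actual effector.

2. Use the same microscope settings on full Trh-Gal4 flies and on brothers without the effector. The former show that you can detect brain cells, and the latter show what background looks like.

3. List every group of labeled cell bodies, looking closely at SEL and PLP. This inventory says nothing yet about their behavioral role. The SEL cells occupy a position like that of sugar-responsive neurons, but their promoting feeding is only a hypothesis.

4. Run the assay, including flies that remain unlit throughout. Activating this line lengthens sips in starved males on your food. Keep the starvation, because fed flies barely respond.

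5. Do not use the brain-directed tsh-Gal80 combination to locate the effect by elimination. It shortens sips, but a small subset of brain neurons need not act like the whole.

6. To seek a location, try adding a block on the remaining brain expression. Image again, and accept the new flies only if the brain cell bodies are gone and cord expression is unchanged.

7. Starve the new and original flies alike and test them together, each with unlit controls. If lengthening keeps its full size, follow up the cord. If it weakens or vanishes while the original line responds, follow up SEL and PLP too.

Until you have that comparison, state your result as an effect of activating cord, SEL and PLP neurons together.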